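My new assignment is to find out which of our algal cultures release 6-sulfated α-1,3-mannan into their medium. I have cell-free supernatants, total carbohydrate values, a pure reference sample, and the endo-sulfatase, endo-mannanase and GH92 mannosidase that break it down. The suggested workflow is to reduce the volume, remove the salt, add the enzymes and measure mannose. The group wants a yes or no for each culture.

An enzymatic assay reveals only the glycan that the enzymes manage to cut, and crude exudate can stop them altogether. Concentrating and desalting keeps the other polymers in the tube. Fucans might be responsible, although the inhibitor is unidentified and the evidence is thin. Agreement between replicates would tell me nothing about this, since each would be blocked alike.

So I will put anion exchange ahead of digestion. My starting conditions are a 1.35 M NaCl wash and a 2.5 M elution, followed by desalting. For unfamiliar strains, acid hydrolysis of salt-step fractions will show where the mannose-rich material comes off.

The readout needs changing too. These enzymes stop mainly at mannose-6-sulfate, so I will either measure reducing sugars with PAHBAH or add an exo-acting sulfatase before measuring mannose, subtracting an undigested control in both cases.

Before answering no, I will check that added reference mannan raises the signal as much in the purified sample as in buffer. A blank lacking any of these safeguards goes down as inconclusive.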